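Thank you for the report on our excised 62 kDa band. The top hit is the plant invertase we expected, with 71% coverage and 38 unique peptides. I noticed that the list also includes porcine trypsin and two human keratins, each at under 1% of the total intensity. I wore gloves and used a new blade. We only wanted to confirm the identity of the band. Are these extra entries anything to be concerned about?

No, those entries are routine and do not affect the identification. With 71% coverage and 38 unique peptides, your band is convincingly confirmed as the expected invertase.

The porcine trypsin is the enzyme added to digest the protein in the gel slice. It also digests itself slightly, so a few of its peptides appear in nearly every analysis.

The keratins come from skin, hair and dust, and traces reach gels, staining trays and reagents even with gloves and a new blade. They matter only when they are abundant enough to mask the protein of interest. At under 1% each, yours indicate clean handling.

There is no need to repeat anything. For a publication, you can state that the band was identified by mass spectrometry of tryptic peptides, give the accession number, coverage and peptide count, and mark trypsin and keratins as common contaminants in any full protein list. If you later send a very faint band, staining in a clean, covered dish with fresh solutions will help keep keratin equally low.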